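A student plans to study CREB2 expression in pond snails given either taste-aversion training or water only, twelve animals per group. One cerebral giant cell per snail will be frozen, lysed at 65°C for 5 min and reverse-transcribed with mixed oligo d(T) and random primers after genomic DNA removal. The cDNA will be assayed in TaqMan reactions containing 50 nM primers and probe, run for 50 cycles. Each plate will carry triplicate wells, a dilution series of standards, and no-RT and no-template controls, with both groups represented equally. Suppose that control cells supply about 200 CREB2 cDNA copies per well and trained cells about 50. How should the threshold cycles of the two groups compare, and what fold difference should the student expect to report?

A TaqMan reaction generates fluorescence when the polymerase cleaves a probe bound to a specific sequence between the primers, separating the reporter from its quencher. Each cycle roughly doubles the target, so a sample that starts with fewer copies reaches the threshold later.

With little template and 50 cycles, primer dimers or off-target products might form. However, they lack the probe's binding site and so give essentially no signal. To distort the result, they would have to consume enough reagents to slow the true amplification before it reached threshold. The low primer concentration discourages this, and the standards would reveal it as a loss of linearity. Both groups should also cross threshold well before the run ends, very roughly in the low to middle thirties, so the final cycles do not affect the measurement.

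The starting amounts differ by 200/50, or fourfold, which is two doublings. **Trained cells should therefore have threshold cycles about two cycles higher than controls.** At 90% efficiency, the gap would be about 2.2 cycles, and the standard curve would convert it to the same ratio. Random sampling at 50 copies adds roughly 14% variation per well, or 0.2 cycle, which is small beside this difference.

The student should expect to report about fourfold less CREB2 mRNA in trained cells, or 25% of the control level, using the twelve snails per group as the replicates.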